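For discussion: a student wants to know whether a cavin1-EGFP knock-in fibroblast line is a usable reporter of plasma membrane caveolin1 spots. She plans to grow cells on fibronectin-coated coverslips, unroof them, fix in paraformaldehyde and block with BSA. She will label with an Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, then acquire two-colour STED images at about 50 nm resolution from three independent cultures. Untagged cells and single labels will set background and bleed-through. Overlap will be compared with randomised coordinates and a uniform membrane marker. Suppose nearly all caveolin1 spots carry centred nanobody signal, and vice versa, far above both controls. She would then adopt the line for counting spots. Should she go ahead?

Using cavin1 to report caveolin1 depends on the two proteins residing in the same structures. That can fail in cells with little cavin1, or where much of the caveolin1 sits in internal compartments. Fibroblasts, however, have abundant caveolae, a knock-in avoids the excess protein produced by overexpression, and unroofing removes most internal membranes. Small caveolin1 assemblies lacking cavin1 could still exist, but a large detectable population would appear as unmatched spots, contrary to the supposed result.

Preparation could also disturb the association. Cavin1 is a peripheral coat protein that can be released when caveolae flatten, so swelling or shear during unroofing might strip it away. An EGFP tag could likewise impair recruitment. Both problems would tend to reduce agreement, and neither readily explains centred signal at nearly every spot in both directions.

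False agreement deserves consideration too. Alexa594 and Atto647N can show cross-talk, and Atto647N is hydrophobic enough to stick to membranes. Single labels measure the first effect, while untagged cells reveal the second. Knockout validation supports the antibody's specificity, and the randomised coordinates and uniform membrane marker address overlap caused by crowding or membrane shape. The two dyes can also share a depletion beam, which helps keep the channels aligned.

Resolution sets a limit on interpretation. Caveolae are roughly 60 to 80 nm across, so imaging at 50 nm should separate many neighbours while merging some tight clusters. Antibody size adds a modest displacement, unlikely to create convincing matches. These limits would matter for counting molecules or assigning curvature, but her claim concerns resolvable spots, and that is what she measures.

She should go ahead as planned. Given the stated result, the risk of the line misreporting plasma membrane caveolin1 spots under these preparation and imaging conditions appears low, and she can adopt it with good confidence.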